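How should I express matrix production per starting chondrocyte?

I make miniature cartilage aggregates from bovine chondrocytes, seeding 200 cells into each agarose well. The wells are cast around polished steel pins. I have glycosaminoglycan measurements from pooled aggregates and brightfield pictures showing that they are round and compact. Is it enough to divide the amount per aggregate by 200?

Dividing by 200 may understate production, because some of those cells may never have joined an aggregate. Even polished pins can damage the gel as they come out. Agarose is non-adhesive, but a roughened wall catches cells mechanically and can keep most of them there for days. The rest still round up nicely. If half were caught, your result would be half the true value. Losses that large are possible, though how often they occur is poorly established, so measure yours:

1. Keep the suspension stirred and count about ten test dispenses.
2. At a fixed starting time, focus through the full depth of several wells from each casting batch. Labeled cells in spare wells are easiest to see.
3. Subtract the cells outside the aggregate from the mean delivered count, and use that as your denominator.
4. Confirm it with nuclear counts in a few early aggregates.

Give both seeded and measured numbers, along with the standard deviation, number of wells and time. For the samples you have already harvested, report glycosaminoglycan per cell seeded and say that incorporation was not measured.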